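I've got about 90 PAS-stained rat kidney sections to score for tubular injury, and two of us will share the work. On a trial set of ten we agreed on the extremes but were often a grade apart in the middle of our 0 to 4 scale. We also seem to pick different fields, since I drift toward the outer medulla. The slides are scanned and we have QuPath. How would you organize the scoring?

I'd fix the fields in advance and tighten the grade definitions, since your trial shows both are adding disagreement.

Have someone code the slides. In QuPath, outline the cortex and the outer stripe of the outer medulla separately, tile them into squares of about 500 µm, and randomly select ten per region, replacing only those with folds, tears or large vessels. Report the regions separately, because ischaemic injury is usually worst in the outer stripe and drifting there inflates scores.

Define an injured tubule as one with brush border loss, necrosis, sloughing, casts or dilation with flattened epithelium. Then grade by percentage affected, for example 0 for none, 1 for up to 25%, 2 for 26 to 50%, 3 for 51 to 75% and 4 for more. Go through your disputed slides together, save borderline examples as a reference sheet, and independently score identical tiles on ten fresh slides. A weighted kappa of about 0.7 or better is good enough to start.

Split the slides with treatment groups balanced between you, and both score about 20 throughout the run to catch drift. Average the tiles to give one value per region per rat.

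If the middle grades still disagree, count injured and total tubules in fewer tiles, or both score everything and average, which cancels any consistent offset.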